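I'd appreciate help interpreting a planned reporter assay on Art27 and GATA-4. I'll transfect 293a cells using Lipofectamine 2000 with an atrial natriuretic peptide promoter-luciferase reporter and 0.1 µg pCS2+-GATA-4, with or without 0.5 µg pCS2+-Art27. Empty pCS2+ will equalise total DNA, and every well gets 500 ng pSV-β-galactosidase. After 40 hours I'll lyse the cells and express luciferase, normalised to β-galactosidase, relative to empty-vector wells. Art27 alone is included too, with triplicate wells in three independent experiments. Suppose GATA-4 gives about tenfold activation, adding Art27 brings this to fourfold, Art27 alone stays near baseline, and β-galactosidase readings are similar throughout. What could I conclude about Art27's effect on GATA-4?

I'll start with what differs between the tenfold and fourfold wells. Both receive the same GATA-4 plasmid dose, total DNA and number of pCS2+ promoters, so competition for uptake or promoter-binding factors should largely cancel. The Art27 wells do make an extra protein, however, and I wonder whether that could simply leave them with less GATA-4.

Assuming a roughly proportional response, activation above baseline falls from nine units to three, so GATA-4 would need to drop by about two thirds, or more if the reporter is nearing saturation. Toxicity or competition for translation on that scale should also lower β-galactosidase and basal luciferase, yet both hold steady. The steady β-galactosidase also tells me that the denominator isn't creating the effect.

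Would every expression error cancel, though? β-galactosidase uses the SV40 promoter, whereas pCS2+ uses CMV, so selective inhibition of CMV or destabilisation of GATA-4 would escape normalisation. Either would have to be both large and selective, and nothing here points to that. I regard reduced abundance as the less likely explanation, and a GATA-4 blot on the same lysates would check it when you turn to mechanism.

I would conclude that Art27 represses GATA-4-dependent activation of the atrial natriuretic peptide promoter in 293a cells, reducing reporter output by about 60% with little effect on basal activity. That is consistent with Art27 acting as a corepressor, although the assay alone doesn't establish direct binding, how the repression occurs, or whether it happens at the endogenous gene in cardiomyocytes.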